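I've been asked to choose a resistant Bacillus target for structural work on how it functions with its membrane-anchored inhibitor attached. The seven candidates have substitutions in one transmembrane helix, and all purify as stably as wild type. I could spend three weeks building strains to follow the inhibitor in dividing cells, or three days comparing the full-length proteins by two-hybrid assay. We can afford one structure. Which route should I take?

Protein stability would ordinarily top my list, but these candidates are all equally well behaved.

What bothers me is that the quick route selects on the absence of a difference, measured away from where the proteins normally work. Such measurements can look reassuring after the real partnership has broken down. I can't design around that by adjusting expression, because the cause is unknown and overexpression is only one guess.

For me, a wild-type colour would be the ticket to the microscope facility, and a variant that resists by never collecting inhibitor could earn it. We might spend our one structure on a complex that scarcely forms at the septum, then describe it as tolerance. The evidence for this failure is narrow, but it concerns just this kind of pair.

I'll take the three weeks, because substitutions in this helix could abolish recruitment and leave the full-length signal looking untouched. Each allele will replace the native gene. I'll image fluorescent inhibitor with a separate division marker, count the rings that have both, and blot to confirm similar amounts of intact fusion. Meanwhile I'll look for a stable inhibitor segment that localizes alone, ignoring whether it's toxic. If I find one, I'll retest two-hybrid binding with it and confirm by co-immunoprecipitation from Bacillus, normalized to wild type across biological replicates. Only a variant that still recruits inhibitor and binds the segment will go forward.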